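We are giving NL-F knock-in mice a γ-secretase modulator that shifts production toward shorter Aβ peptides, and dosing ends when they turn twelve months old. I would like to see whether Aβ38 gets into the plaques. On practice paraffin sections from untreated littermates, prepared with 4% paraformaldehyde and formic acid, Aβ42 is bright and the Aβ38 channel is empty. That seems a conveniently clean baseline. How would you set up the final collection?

Most people would keep that protocol, but your empty baseline may be false. Paraformaldehyde plus formic acid can leave Aβ38 undetectable in NL-F plaques while sparing Aβ42.

Perfuse both groups with PBS and fix for one day in Bouin's fluid, which gives solid plaques. Mix saturated aqueous picric acid (explosive when dry), 37% formaldehyde and glacial acetic acid at 15:5:1. The evidence is qualitative, so put a few opposite hemispheres in paraformaldehyde, then stain and image identically. If Aβ38 appears only with Bouin's, preparation was hiding it. Judge the drug using the Bouin's sections.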